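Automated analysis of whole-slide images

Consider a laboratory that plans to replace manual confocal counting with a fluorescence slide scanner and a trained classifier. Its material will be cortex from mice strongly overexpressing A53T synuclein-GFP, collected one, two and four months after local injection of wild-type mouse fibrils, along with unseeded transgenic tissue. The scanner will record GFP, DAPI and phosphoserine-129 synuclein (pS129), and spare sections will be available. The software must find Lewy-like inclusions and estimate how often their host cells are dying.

Train the detector on GFP alone, and attach pS129 status afterwards so that death can be calculated both ways. In this cortex, a small minority of GFP inclusions can lack pS129, frequently in cells with pyknotic nuclei. The suspicion is that a classifier taught only on double-positive objects will miss part of the death.

Begin by fixing the limits for intense, compact GFP signal on unseeded tissue. Have annotators label training images without seeing pS129. Next, measure pS129 in each object and classify its host nucleus from DAPI. For every mouse, export the pyknotic fraction among all detected cells and among pS129-positive cells only. The gap equals q(a − b), with q the negative share, a the pyknosis rate of negatives and b that of positives. Rare negatives thus carry most weight when few positives are pyknotic.

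Before trusting the extra objects, examine spare sections with an amyloid dye that does not overlap DAPI or GFP, and look for enclosure by microglia or other engulfing cells. Calling the negatives true aggregates is only a bet at this stage. Should they be ingested debris or condensed, non-fibrillar GFP, including them would exaggerate inclusion-associated death.

Give the software host labels as well, using NeuN, GFAP and Iba1. At one month, about half of inclusions are in neurons, whereas at two and four months about nine in ten are in astrocytes. Neurons survive a median of about a week with an inclusion, and non-neuronal cells more than 80 days. A scanner cannot count cleared cells, so little pooled pyknosis is compatible with extensive neuronal loss.

Output both estimates for each host type and month, with unverified negatives apart. Where they agree, retain the double-positive rule. Where dye-binding, unengulfed negatives push the estimate up, make GFP morphology your first try at a final definition.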